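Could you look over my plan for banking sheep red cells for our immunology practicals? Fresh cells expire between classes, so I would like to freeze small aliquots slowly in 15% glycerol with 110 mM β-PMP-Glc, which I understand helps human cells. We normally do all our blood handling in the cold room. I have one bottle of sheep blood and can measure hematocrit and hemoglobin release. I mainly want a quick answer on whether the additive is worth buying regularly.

The natural first attempt is to mix cold and freeze immediately, but that could make a useful additive look damaging. Human cells handled that way fare 10–20 points worse than with glycerol alone, although they benefit after 5–10 minutes at room temperature.

Bring your materials to room temperature and begin with a 10-minute exposure. Sheep cells may differ, and the human evidence is limited, so freeze warm and cold sets after 0, 5, 10 and 30 minutes, each with a glycerol-only partner. Pick the timing from post-thaw integrity, then vary the concentration both ways. Don't economize with an untested half dose, which can itself cause harm.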